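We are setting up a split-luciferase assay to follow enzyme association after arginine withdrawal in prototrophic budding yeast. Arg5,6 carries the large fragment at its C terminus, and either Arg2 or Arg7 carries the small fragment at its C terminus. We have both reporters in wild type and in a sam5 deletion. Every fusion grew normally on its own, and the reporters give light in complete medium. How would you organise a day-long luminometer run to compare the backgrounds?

First establish that all four reporters can grow without arginine. Otherwise a change in light after withdrawal could reflect starvation caused by the reporter itself.

Normal growth of the individual fusions does not establish this. C-terminal tags on Arg2 and Arg5,6 can be harmless apart and cause auxotrophy together, even though cleavage of the Arg5,6 precursor should leave the Arg2-binding kinase free of any tag. Knowing which subunits touch is therefore no guarantee. Genotype matters especially for your comparison, because deleting SAM5 can rescue that pair while making the Arg7 and Arg5,6 pair auxotrophic. You could have a different starving reporter in each background and mistake that for a change of partners.

1. In each background, collect the untagged strain, the three single fusions and both reporters.
2. Wash the cells, bring them to about OD 0.5, and spot tenfold dilutions on rich medium, minimal medium, and minimal medium supplemented with 1 mM arginine.
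3. Flag any reporter that fails on minimal medium while its controls grow. Arginine rescue locates the fault in arginine synthesis. If rescue takes a complete amino acid mixture, drop out one component at a time, then verify that the required ones are enough together.
4. Grow the remaining reporters in liquid minimal medium and calculate doublings as log2(final OD / starting OD). Dilute into fresh medium and measure again, because an auxotroph might manage one or two doublings on stored nutrients.
5. Confirm the outcomes with independent transformants.
6. For any failing pair, move a fragment or change the tag design, and repeat the checks. Keeping arginine in the wells would leave the defect in place and repress the pathway you want to watch.

Your fragments and linkers may prove harmless. The evidence is from plate assays in one strain background, and disruption of the assembly is an inference. Once a pair passes in both genotypes, run them side by side, recording OD alongside luminescence.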